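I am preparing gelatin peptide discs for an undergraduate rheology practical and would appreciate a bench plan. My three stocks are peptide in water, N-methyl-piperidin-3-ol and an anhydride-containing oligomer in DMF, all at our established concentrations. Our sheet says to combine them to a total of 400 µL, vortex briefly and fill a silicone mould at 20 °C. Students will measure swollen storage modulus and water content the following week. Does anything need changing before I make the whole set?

The usual approach is to combine all three stocks and vortex briefly, and its weakness appears when concentrated K₂HPO₄ supplies the base. Phosphate forms a white precipitate with the peptide, and the oligomer begins linking chains before the mixture is uniform. In that case, you would mix peptide and phosphate for at least 30 s, until clear, and add oligomer afterwards.

Your base is N-methyl-piperidin-3-ol, and none of your stocks contains phosphate. There is no such precipitate to clear, so follow your sheet as written.

1. Bring the stocks to 20 °C and check that each is fully dissolved. Set out labelled moulds beforehand, and handle the DMF in a fume hood with suitable gloves.
2. Pipette your established amounts of peptide, base and oligomer into one tube. Keep the full dose of base, which holds the amines in their reactive, unprotonated form.
3. Start timing as the oligomer meets the peptide, and vortex briefly, for the same duration each time.
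4. Transfer the mixture immediately. Expect it to stiffen within a few minutes, so prepare one tube at a time.
5. Use a trial disc or a rheometer time sweep to decide how long you have for filling and when to demould. A disc that has begun to feel firm is not necessarily cured.
6. Give all discs the same curing period, then wash them and let them swell under identical conditions.
7. Have the students measure storage modulus at a common temperature and frequency, with a strain in the linear range.
8. Have them blot and weigh companion discs, dry these to constant mass and weigh again. Water content is wet mass minus dry mass, divided by wet mass. If you wash in buffer, allow for its salt when reporting polymer dry mass.

Once the trial disc sets evenly, go ahead with the class set.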